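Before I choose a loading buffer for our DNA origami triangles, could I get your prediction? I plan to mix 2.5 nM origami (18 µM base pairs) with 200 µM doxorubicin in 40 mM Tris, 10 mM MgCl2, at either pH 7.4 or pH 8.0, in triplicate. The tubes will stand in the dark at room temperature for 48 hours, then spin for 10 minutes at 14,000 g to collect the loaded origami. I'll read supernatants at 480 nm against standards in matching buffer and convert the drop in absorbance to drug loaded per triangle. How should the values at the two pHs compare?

Start with how much drug the DNA can hold. At most one doxorubicin intercalates per two base pairs, so 18 µM base pairs can take about 9 µM drug, or 3,600 molecules per triangle. That is only 4.5% of your input. Binding should be near saturation at both pHs, so true intercalation should be similar.

Your assay, however, counts anything that leaves the supernatant. Doxorubicin's amine has a pKa near 8.2, so considerably more of the poorly soluble neutral form is present at pH 8.0. Magnesium also binds its hydroxyquinone groups and promotes their deprotonation. At 200 µM over 48 hours, these conditions favour aggregates that pellet without any DNA. Losing just 10% of the drug would register as 8,000 molecules per triangle, more than twice the capacity, and losses of tens of percent are plausible at pH 8.0. Alkaline degradation can lower the absorbance further. Fresh standards will not correct for either loss.

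The spin is also a problem. Dispersed triangles barely sediment in ten minutes at 14,000 g, so any origami in the pellet will have aggregated or been carried down with drug. A red pellet would not demonstrate loading.

I expect apparent loading to be much higher at pH 8.0, roughly tens of thousands of molecules per triangle, with the excess mostly being precipitated drug. The pH 7.4 value should be lower but may also be inflated. DNA-free tubes given the same incubation and spin should reproduce most of the difference. I would choose pH 7.4, use about 20 µM drug or less, and incubate for minutes to an hour, since intercalation is fast. Measure binding by fluorescence quenching during an origami titration, or by ultrafiltration with a drug-only recovery control, and reject values above about 0.5 drug per base pair.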